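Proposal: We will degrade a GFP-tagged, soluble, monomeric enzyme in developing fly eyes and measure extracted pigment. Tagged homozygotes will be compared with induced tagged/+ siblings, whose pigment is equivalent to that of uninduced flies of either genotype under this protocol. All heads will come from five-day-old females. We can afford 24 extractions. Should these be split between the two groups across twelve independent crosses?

Review: Pigment varies with age and sex, but sampling only five-day-old females removes that concern.

I did pause over controls that lose some target protein, since a partly affected baseline makes any deficit look smaller. With cohesin, destroying one allele's product can loosen an assembled structure, possibly because each attachment needs several intact complexes. Evidence across labs is mixed, so such heterozygotes belong in a partial-loss group until checked against animals in which nothing is destroyed.

For that bias to arise, partial removal must shift the readout. This enzyme acts singly, and the proposal states that induced heterozygotes have the same pigment as uninduced flies. Protection by the wild-type allele is thus already established for this assay. Keep the sibling controls, take one extraction per group from each of twelve crosses, and analyse the paired differences.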